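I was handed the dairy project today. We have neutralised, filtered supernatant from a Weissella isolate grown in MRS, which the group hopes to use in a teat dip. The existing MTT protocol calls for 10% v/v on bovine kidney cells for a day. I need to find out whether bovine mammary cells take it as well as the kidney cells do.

Ordinarily I would keep 10% and divide by a broth control, but that ratio is unreliable if broth has already wrecked the cells. Around 3% MRS can halve the BEAS-2B signal, while H69 needs tenfold more, so I cannot guess either bovine line's tolerance.

I'll titrate uninoculated, pH-matched MRS on both, halving from 4% to 0.0625%, with 10% as a reference. Only doses leaving both at about 90% of their blank-corrected untreated signal will qualify. At those doses, I'll divide supernatant viability by broth viability and compare the lines.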